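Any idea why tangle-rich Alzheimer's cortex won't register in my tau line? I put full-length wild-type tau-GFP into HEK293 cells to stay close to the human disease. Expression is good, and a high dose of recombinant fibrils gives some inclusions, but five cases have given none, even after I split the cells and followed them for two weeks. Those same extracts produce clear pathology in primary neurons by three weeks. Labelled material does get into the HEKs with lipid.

Your reporter is the likeliest problem. Full-length wild-type tau is very soluble, binds microtubules and aggregates slowly, so dividing HEKs can dilute out aggregates faster than they grow. Your neurons show that the extracts are active, and needing a high fibril dose fits an insensitive line.

I'd work through these in order:

1. Change the substrate. Run the same extracts on tau repeat-domain P301S FRET biosensors, using about 1 to 10 µg of lysate protein per well of a 96-well plate with lipid, and read at 48 to 72 hours. A positive there points squarely at your construct.
2. If wild-type sequence matters, use a fragment spanning the whole Alzheimer's core, residues 306 to 378, which standard repeat-domain constructs cut short. Keep GFP on a flexible linker or use a small tag, since bulky fusions can hinder assembly.
3. Increase the seed dose with washed, sonicated sarkosyl-insoluble material, since crude extract holds much less aggregate than your fibril control.
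4. Look for hidden inclusions by fixing with 1% Triton present to remove soluble tau, then staining with AT8 or MC1. Include seeded cells lacking tau-GFP to account for leftover inoculum.

If you need full-length wild-type tau, I'd keep the neurons for the key experiments and use biosensors for screening. Further passaging is unlikely to help.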